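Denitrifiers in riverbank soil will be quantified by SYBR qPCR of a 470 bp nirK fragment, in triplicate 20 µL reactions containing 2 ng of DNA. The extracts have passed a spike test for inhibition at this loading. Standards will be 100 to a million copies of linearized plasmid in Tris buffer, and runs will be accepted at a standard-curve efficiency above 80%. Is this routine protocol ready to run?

Humic inhibitors are the obvious concern, but the spike test covers them. I am more troubled that the reference is measured in much emptier surroundings than the unknowns. Where surroundings affect response, a reference can be perfectly consistent with itself and still mislead.

Here the soil wells hold 0.1 ng/µL of DNA and the standards hundreds of times less, at best. Long amplicons can amplify poorly in such dilute wells, through an unproven mechanism. Lagging standards would inflate nirK abundance while still passing your 80% rule.

Please make two changes before starting. Add non-target DNA, such as salmon sperm DNA, at 0.05 ng/µL to the entire master mix, and confirm that blanks stay negative and melt peaks are unchanged. Then base acceptance on efficiencies fitted to individual amplification curves, using four to six exponential cycles. Standards and soils should agree with each other and fall within 70–110%.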